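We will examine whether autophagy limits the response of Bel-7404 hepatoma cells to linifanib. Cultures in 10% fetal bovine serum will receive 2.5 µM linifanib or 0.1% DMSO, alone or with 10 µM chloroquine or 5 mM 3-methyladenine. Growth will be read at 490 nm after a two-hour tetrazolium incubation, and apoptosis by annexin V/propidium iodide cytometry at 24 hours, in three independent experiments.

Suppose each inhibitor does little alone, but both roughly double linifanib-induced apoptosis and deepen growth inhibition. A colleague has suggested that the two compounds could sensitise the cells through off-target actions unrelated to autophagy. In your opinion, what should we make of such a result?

Neither inhibitor is specific, so I start with what else each does. Chloroquine disturbs lysosomes generally and can release basic drugs trapped there. Linifanib, however, is largely uncharged at lysosomal pH, so there should be little to release, and 10 µM chloroquine for 24 hours is a modest exposure. At 5 mM, 3-methyladenine inhibits class I PI3K as well as Vps34, which could weaken Akt survival signalling alongside a kinase inhibitor. That is the more credible side effect, and low toxicity alone does not exclude it.

To explain the whole result, though, two unrelated compounds would need separate side effects that each did little alone yet roughly doubled linifanib-induced death. One blocks autophagy early and the other late, so their shared action is the simpler explanation.

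Could the other materials or handling create the pattern? DMSO at 0.1% should do little and is matched by the control, provided 3-methyladenine is dissolved in medium and brings no extra solvent. Serum binds linifanib, but equally across arms, and substantial displacement by both inhibitors is unlikely. Tetrazolium reduction reflects metabolism as well as cell number, so it could exaggerate growth inhibition, but that would not produce annexin-positive cells. Detachment can cause some annexin and propidium iodide staining, but with identical gentle harvesting in which floating cells are kept, and the same calcium-containing buffer, I see no reason for a doubling confined to the combinations.

I would take the result as good pharmacological evidence that autophagy protects Bel-7404 cells and limits their response to linifanib. Off-target actions may contribute, but are unlikely to be the main explanation. To establish the mechanism firmly, I would confirm LC3-II flux and knock down ATG5 or ATG7, expecting the knockdown to sensitise the cells too.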